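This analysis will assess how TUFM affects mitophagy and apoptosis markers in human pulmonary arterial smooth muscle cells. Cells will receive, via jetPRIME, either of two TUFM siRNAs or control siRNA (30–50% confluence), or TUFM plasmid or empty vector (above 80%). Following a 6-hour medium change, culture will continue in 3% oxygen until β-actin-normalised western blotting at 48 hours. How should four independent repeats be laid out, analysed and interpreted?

Transfection could itself stress the cells and shift TUFM. However, control siRNA and empty vector receive the same reagent and comparable nucleic acid, and the medium change limits exposure. Stress would have to rival a several-fold manipulation or cause substantial death to obscure the comparison, which is unlikely at ordinary doses.

Confluence can affect autophagy and apoptosis, but it differs between the knockdown and overexpression arms, so it cancels when each uses its own control.

Marker abundance is also not flux. More LC3-II can reflect increased formation or reduced clearance, which limits mechanistic claims without invalidating the marker comparison.

The design can proceed as planned. Each repeat should use a separately seeded culture containing all five conditions, with matched doses, shared hypoxic exposure and each arm on one blot. Floating cells should be included at harvest. Bands in the linear range are normalised to β-actin, and log values analysed with repeat as a block, using Dunnett comparisons for the two siRNAs and a paired test for plasmid against vector. Fold changes and confidence intervals are reported with n = 4. Once TUFM changes are confirmed, agreement between both siRNAs supports a TUFM-dependent effect at 3% oxygen, strengthened by an opposite overexpression response. Claims about mitophagy rate would need a lysosomal inhibitor comparison.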